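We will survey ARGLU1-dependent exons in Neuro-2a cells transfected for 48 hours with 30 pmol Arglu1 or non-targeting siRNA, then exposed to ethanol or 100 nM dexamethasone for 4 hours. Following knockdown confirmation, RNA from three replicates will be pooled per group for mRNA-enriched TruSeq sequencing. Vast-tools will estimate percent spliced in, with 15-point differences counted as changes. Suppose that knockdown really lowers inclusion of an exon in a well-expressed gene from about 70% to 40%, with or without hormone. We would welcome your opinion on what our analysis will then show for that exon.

The exon's apparent inclusion could be affected first by the treatments themselves. Transfection reagent and siRNA can stress cells, and ethanol can alter gene expression, but both arms are transfected and the vehicle is typically around 0.1% or less. Dexamethasone could change transcription of the gene, yet percent spliced in is a ratio within that gene, and the shift is stipulated to occur with or without hormone. None of these should conceal it.

Library preparation also does more than collect RNA. Oligo(dT) selection favours the 3′ ends of degraded transcripts, while fragmentation and PCR can favour some junctions over others. These biases apply to both groups and would need to halve a 30-point difference to push it below the cutoff. With intact RNA and a well-expressed gene, that is unlikely. At roughly 100 informative reads per library, the sampling error on the difference would be about 7 points, and it falls with greater depth.

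Pooling weights each replicate by its contribution of that gene's transcripts. Equal amounts of RNA from similarly depleted cultures will give nearly the average inclusion, so pooling removes information about variability without removing the shift.

The analysis should therefore show inclusion near 70% with non-targeting siRNA and near 40% with Arglu1 siRNA, under both ethanol and dexamethasone. The drop of about 30 points will clear the 15-point threshold, and the exon will be scored as ARGLU1-dependent, with little or no hormone effect. RT-PCR on aliquots saved before pooling would supply the replicate-level confirmation.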